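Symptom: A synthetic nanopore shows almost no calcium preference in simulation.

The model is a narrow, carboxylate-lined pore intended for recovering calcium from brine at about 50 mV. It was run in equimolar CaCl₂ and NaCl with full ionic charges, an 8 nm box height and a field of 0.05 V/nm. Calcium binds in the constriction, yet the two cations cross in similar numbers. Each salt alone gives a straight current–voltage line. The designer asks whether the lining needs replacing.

Likely cause: These runs are at 400 mV. If the pore selects by letting bound calcium obstruct sodium, strong driving may erase the preference. Every 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to loosen a block. Straight single-salt lines cannot test competition between ions.

Remedy:

1. Compute V = fELz from the charge-scaling factor, input field and box height. With f = 1, reaching 50 mV here takes 0.00625 V/nm.
2. Check the ion model. If you adopt scaling, apply it to ions and charged lining groups, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Tune f against measured conductance near 100 mV, validate on unfitted data, and recalculate the field.
3. Repeat the mixture at the operating voltage, gaining events through longer runs and replicates. This is the essential fix. Report the 400 mV ratio separately, and compare candidate linings only at the same effective voltage.
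4. At each voltage, compare sodium conductance and pore occupancy with and without calcium. Conductance is Nq/(tV) for N crossings in time t, with q the unscaled charge. An intact block suppresses sodium strongly.
5. Attach counting intervals. A handful of sodium events leaves a range spanning roughly tenfold.
6. Cross-check with free-energy barriers, including the incoming ion that pushes bound calcium through. Omitting it can inflate the barrier. Do not treat exp(ΔΔG‡/RT) as a crossing ratio, because it ignores the field and alternative paths.

Limits: In calcium channel models, doubling the voltage from 100 to 200 mV can cost more than tenfold in selectivity. The evidence is narrow and the mechanism unsettled, so your two series must establish how this pore behaves. Consider a new lining if the preference is still poor at 50 mV.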